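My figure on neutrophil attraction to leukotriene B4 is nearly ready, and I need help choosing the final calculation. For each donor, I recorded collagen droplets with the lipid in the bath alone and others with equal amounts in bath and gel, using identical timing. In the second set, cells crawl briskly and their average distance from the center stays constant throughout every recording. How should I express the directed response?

Subtracting the equal-dose control is the natural first choice, and it works here. It underestimates chemotaxis when control cells drift outward, possibly because collagen captures attractant and leaves a residual gradient. Your control cells are motile yet show no radial drift, so subtraction takes away no real response. Over one common window, compute v as the mean change in distance from the center divided by elapsed time. Plot v(bath alone) − v(bath and gel) for each donor, with the mean and its confidence interval.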